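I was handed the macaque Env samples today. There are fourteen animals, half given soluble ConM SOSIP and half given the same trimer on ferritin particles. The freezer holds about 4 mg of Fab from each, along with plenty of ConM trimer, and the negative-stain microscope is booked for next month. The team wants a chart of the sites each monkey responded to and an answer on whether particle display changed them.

My first thought was fourteen complexes, since the antibodies were all raised against ConM. But being able to bind it doesn't guarantee showing up in the map. A related trimer can reveal additional responses, notably at the fusion peptide and gp41 glycans. With ConM alone, I could blame particle display for an absence that is only a detection failure.

So I need twenty-eight complexes. I'll screen stable, native-like trimers these monkeys never received by ELISA and choose a cross-reactive one that conserves those sites. Each Fab sample goes onto each trimer separately, at 0.5 mg Fab to 15 µg trimer overnight, followed by size exclusion. I'll aim for similar particle counts throughout. ConM stays in because the other probe could lose gp120 responses.

My chart needs three entries per monkey: ConM, the second probe and their union, with disassembly noted. I'll compare groups on all three. The evidence is too thin to predict how much I'll gain, so I'll repeat the ConM complex where the probes disagree to check for sampling variation. Empty cells will mean only that these probes detected nothing.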